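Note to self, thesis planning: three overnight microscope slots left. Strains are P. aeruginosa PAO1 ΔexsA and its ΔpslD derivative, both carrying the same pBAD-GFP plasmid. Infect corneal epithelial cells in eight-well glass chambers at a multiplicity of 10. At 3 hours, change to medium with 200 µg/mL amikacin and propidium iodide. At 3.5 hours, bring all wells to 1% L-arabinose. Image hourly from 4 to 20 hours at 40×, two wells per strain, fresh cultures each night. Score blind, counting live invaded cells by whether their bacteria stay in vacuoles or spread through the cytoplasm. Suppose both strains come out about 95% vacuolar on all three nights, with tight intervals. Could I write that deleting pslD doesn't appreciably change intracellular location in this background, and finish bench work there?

At 95% vacuolar, the parent leaves only five points of room upward, so I couldn't show that losing Psl tightens confinement. But there is ample room for a shift into the cytoplasm, and my sentence only concerns location in ΔexsA. That ceiling doesn't undermine it.

Could the reporter hide a cytoplasmic population? To turn a true 80:20 split into 95:5, about four fifths of the cytoplasmic cases would have to go unseen. Arabinose at 1% is about 67 mM, both strains carry the same plasmid, and cytoplasmic bacteria sit behind one fewer membrane than the vacuolar ones I would be seeing. Poor induction is an unlikely source of that bias. Surface bacteria could mimic vacuoles, but they meet a translation inhibitor at many times its typical MIC half an hour before the inducer, so they should stay largely dark.

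Counting only live cells could also lose cytoplasmic cases if those cells die quickly. They would mostly have to pass from puncta to propidium iodide uptake between hourly frames, or die before imaging starts. With a doubling time of perhaps an hour, spreading should span several frames, and both strains lack the type III secretion that drives rapid killing. Nothing suggests that deleting pslD would supply a substitute.

Psl could affect attachment and so the number of invaded cells, but I am scoring location among cells that were invaded. Too few would show up as wide intervals. Two wells per strain is modest, yet my real replicates are three fresh cultures on separate nights, scored blind, and a shift of ten or twenty points could hardly hide behind close agreement on all three.

So yes, given that result I would be confident in finishing bench work. I'll report the difference between strains with its interval across nights, and write that deleting pslD did not appreciably change vacuolar versus cytoplasmic location in live invaded corneal epithelial cells in the ΔexsA background, from 4 to 20 hours.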